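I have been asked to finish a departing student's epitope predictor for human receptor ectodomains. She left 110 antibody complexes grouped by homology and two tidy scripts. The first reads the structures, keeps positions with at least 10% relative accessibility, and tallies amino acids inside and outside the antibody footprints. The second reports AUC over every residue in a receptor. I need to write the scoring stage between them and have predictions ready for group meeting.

The 10% cutoff stands out, because the tallies omit buried residues while the evaluation includes them. Her table can only learn the faint difference between footprints and other surface. It misses the stronger difference between surface and core, and a cutoff that high could cost several hundredths of AUC. I cannot count on an accessibility feature to close that gap.

So I will remove the filter first. Residues within 4 Å of antibody are positives, and all the rest form the background. With pseudocounts and redundancy weights, each amino acid gets log[p_epitope/p_background]. Each position then gets the sum of those values within radius k, tapered by 1 − 0.8d/k for Cα distance d, on the antibody-free biological assembly. I will try radii from 4 to 28 Å and mix in the negated side-chain half-sphere neighbour count, tuning only on training families.

Her table can run on the same folds as a check. If the group later wants only exposed positions ranked, the better background is an open question, and I will compare both by surface-only AUC.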